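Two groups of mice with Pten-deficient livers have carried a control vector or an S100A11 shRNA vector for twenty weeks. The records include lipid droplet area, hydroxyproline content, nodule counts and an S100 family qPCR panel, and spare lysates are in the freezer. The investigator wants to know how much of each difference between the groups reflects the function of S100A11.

Write an outcome as Y(a, b), where a and b are S100A11 and S100A10 protein levels relative to controls. The desired effect is Y(a, 1) − Y(1, 1), but the experiment yields Y(a, b) − Y(1, 1). Equating them assumes b = 1.

Protein abundance depends on translation and degradation as well as mRNA, so qPCR cannot establish b. Sustained S100A11 silencing can lower b in liver without changing the transcript, and brief cultures can miss the loss. Evidence for this coupling is narrow, so test it by blotting both proteins in these lysates with paralog-specific antibodies:

b = mean loading-normalized S100A10 in treated livers ÷ the corresponding control mean.

If b is below 1, the bias is Y(a, b) − Y(a, 1). It is plausibly negative for fibrosis, inflating the benefit, and positive for tumor number, hiding protection. For steatosis, laboratories disagree on the sign, so measure Y(1, b) with a matched S100A10-only knockdown in this model.

Subtracting that group's effect would assume additivity. Obtaining Y(a, 1) requires restoring S100A10. Until then, attribute the differences to the treatment.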